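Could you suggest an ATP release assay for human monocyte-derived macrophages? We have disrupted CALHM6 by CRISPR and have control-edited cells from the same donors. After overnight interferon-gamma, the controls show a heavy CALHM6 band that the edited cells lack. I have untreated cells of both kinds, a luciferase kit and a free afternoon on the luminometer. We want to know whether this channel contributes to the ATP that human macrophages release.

Plan on a three-hour collection during stimulation, in ordinary calcium-containing medium. The brief calcium removal used for CALHM1 risks a false negative however heavy your band is, probably because CALHM6 stays inside the cell until recruited to the surface.

Seed the untreated cells at about 150,000 per well in 48-well plates, matching the two populations. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together. The ARL 67156 slows ATP breakdown and must be present throughout. Give baseline wells of each population this inhibitor alone.

Leave the plate at 37°C for three hours without washing or changing the medium. Then read the supernatants by luciferase against nanomolar standards in the same medium. For each donor, subtract the stimulated rise in edited cells from the stimulated rise in controls. Measure LDH to check for lysis, and confirm that spiked ATP survives the incubation.

These conditions rest on limited mouse evidence, so run a pilot time course in your human cells. A difference would show dependence on CALHM6 without proving that ATP crosses its pore.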